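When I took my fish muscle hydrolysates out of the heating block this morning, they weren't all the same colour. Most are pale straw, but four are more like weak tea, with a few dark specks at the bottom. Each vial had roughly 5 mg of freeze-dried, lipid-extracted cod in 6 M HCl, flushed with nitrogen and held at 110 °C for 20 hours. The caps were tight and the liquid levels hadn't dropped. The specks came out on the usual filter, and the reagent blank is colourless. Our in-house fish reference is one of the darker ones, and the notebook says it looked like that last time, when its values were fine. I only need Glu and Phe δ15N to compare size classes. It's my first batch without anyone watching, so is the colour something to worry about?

No, straw to weak tea is normal for fish hydrolysates. The colour and specks are almost certainly humin, which forms when tryptophan and traces of sugar or residual lipid react in hot acid. Small differences between tissue portions change the shade, and this shouldn't affect Glu or Phe δ15N.

Your liquid levels held, the blank is colourless, and the reference has given good values after looking the same, so carry on with your usual clean-up and derivatisation. Dry the samples thoroughly first, as leftover water interferes with the reactions.

Note which four were darker, and judge the batch as usual by whether the reference falls within its normal range.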